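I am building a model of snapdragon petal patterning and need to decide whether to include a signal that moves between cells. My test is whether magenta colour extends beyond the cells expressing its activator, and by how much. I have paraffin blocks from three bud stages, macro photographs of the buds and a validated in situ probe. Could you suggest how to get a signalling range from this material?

Your range will be only as good as your placement of the pigment edge. Taking that edge from macro photographs could create an apparent spread through curvature and shrinkage alone. Try reading it directly from the sections, where snapdragon anthocyanin can persist until the wax is removed.

First, examine an unstained trial section from each stage, as retention may vary. Wherever the edge is sharp, photograph every mounted section **while it is still in wax**, using unchanged camera settings and including recognizable anatomy. Check those images before dewaxing destroys the reference. Stages lacking clear colour must rely on the macro photographs, with wider uncertainty.

Next, hybridize alongside a sense control and photograph the same places. Match the images by anatomy, reserving some landmarks to measure error. Score the two edges independently and count the cells separating them in several buds per stage.

Fit a range only to offsets exceeding that error. How faithfully retained colour holds its position has not been measured, so verify short distances against fresh tissue. Finally, test a model without movement, because pigment left from earlier, broader expression could produce the same gap.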